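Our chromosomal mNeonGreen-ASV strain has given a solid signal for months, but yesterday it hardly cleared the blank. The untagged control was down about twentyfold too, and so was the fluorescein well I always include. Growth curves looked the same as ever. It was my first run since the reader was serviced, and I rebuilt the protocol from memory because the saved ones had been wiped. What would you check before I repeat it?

Check the gain first. Fluorescein fell by the same factor as the cells, so the problem is in the fluorescence measurement, and your strain is almost certainly fine. Photomultiplier response is steep enough that a modestly lower setting can cost twentyfold.

Open an old results file, since exports often record the settings, and compare these in order:

- Match the gain, including whether it was fixed or automatic. Automatic gain scaled to a very bright well can flatten everything else.
- Check wavelengths, bandwidths and the dichroic. About 490 nm excitation and 525 nm emission suits both dyes, provided the bands don't overlap.
- Confirm top or bottom reading, plate definition and focal height, and rerun the height optimisation at your usual volume.
- Restore the flash count and integration time, which affect noise and, on some readers, total counts.

Before growing anything, read a fresh fluorescein dilution series in your usual buffer alongside blanks, changing one setting at a time. You want the old ratio of signal to blank back, even if raw counts differ after servicing.

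If the old settings don't restore it, send the engineer the before and after readings and ask about filter positions, optical alignment and the lamp. Yesterday's growth curves are usable, but repeat the fluorescence rather than rescaling it, and keep a copy of the working protocol off the instrument.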